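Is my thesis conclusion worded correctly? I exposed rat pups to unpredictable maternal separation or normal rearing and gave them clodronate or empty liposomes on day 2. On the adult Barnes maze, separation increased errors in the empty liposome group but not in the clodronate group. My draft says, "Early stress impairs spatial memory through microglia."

Write instead, "Separation impaired memory in rats given empty liposomes, and depletion prevented this. The deficit may require stress combined with liposomes or the injection procedure."

Empty liposomes can affect neonatal microglia, so clodronate might be blocking harm your control treatment helped produce. Evidence for that is thin, but your design cannot exclude it. To find out, repeat with saline and uninjected groups added under both rearing conditions. Compare the separated-minus-normal differences across treatments within each sex, using confidence intervals. Your original sentence needs a similar deficit across all three controls that diminishes with clodronate.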